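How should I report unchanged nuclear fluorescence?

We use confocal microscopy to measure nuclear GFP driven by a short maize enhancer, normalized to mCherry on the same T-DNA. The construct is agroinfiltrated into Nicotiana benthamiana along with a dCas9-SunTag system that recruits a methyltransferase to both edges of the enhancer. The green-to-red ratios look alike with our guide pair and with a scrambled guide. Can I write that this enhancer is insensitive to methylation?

Calling it insensitive could put a false negative in print. An agroinfiltrated reporter can behave as though the plant has already methylated it. If so, both sets of nuclei contain methylated enhancer, and neither SunTag recruitment nor mCherry normalization will create a contrast. The essential missing experiment is targeted demethylation.

1. Make sure the enhancer sits upstream of a minimal promoter. Prepare two control reporters, one with only that promoter and one with a known methylation-independent element. Neither should respond.

2. Split your guide pair and add a guide in the middle. Use them one at a time, because editing seems to have a short reach.

3. Combine each guide, including the scrambled one, with dCas9 carrying the human TET1 catalytic domain, dCas9 carrying dead TET1, and dCas9 alone. Retain the methyltransferase and add its dead counterpart, since some elements may escape host methylation.

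4. Compare patches on the same leaf. Using GFP/mCherry, compute R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero with plants as the replicates.

5. Read R below one as support by methylation and R above one as repression. Reverse this for the methyltransferase. Suspect binding effects if dead enzyme or dCas9 alone shifts fluorescence similarly.

6. Bisulfite sequence the enhancer from scrambled and targeted patches. A high baseline favors the TET1 test, and a low one favors the methyltransferase. Flat fluorescence is inconclusive unless methylation moved.

7. If the leaf seems saturated, integrate the enhancer upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae, which lacks DNA methylation. Express dCas9-MQ1(Q147L), compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative leaves the plant question open.

Host methylation is an inference from limited evidence, with no general effect size known. Step 6 tells you whether it applies to your construct.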